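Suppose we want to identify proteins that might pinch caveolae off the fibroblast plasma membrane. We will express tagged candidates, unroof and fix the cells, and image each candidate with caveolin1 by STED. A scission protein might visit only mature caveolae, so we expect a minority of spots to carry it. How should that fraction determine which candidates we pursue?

Start with what produces a positive spot: candidate signal falls within a caveolin1 outline, whether or not anything binds. Thus tagged EHBP1, present at highly curved caveolae, overlaps about a fifth, while an overexpressed dynamin2 mutant, concentrated at clathrin sites and scarce at caveolae, approaches the same value. One fraction cannot determine location.

The mutant's overlap might reflect neighboring clathrin, chance or sparse binding. We needn't know which if we control for the first two.

To exclude neighbors, stain clathrin in a third color and select several hundred distant caveolae across several cells, trying a 150 nm edge gap first. Call their positive fraction C. To estimate chance, score same-sized, caveola-free patches equally far from clathrin, giving P.

If C − P is clearly positive, neither source explains the excess. Otherwise, association is undetected away from clathrin and unresolved near it.

An excess still concerns a tagged protein and a fluorescent spot. We therefore advance candidates to scission assays only when endogenous staining, correlated with platinum replica electron microscopy, places them at structurally identified caveolae.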